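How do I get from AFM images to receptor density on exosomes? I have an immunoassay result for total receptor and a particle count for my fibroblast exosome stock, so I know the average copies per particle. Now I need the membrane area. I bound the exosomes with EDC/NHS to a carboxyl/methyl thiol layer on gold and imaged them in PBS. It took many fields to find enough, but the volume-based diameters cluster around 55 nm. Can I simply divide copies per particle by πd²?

Check that diameter before squaring it. Your surface can give diameters about half the true size, which would inflate receptor density roughly fourfold. Having to hunt for particles is a warning. Hydrophobic contact and direct amide bonds probably flatten membranes, and vesicles may rupture or be captured selectively. Your volume calculation only handles flattening, while your immunoassay covers the whole stock.

I would remeasure on poly-L-lysine/glutaraldehyde. Despite its polycation, it generally holds more exosomes and leaves them taller.

1. Put 100–200 µL of 0.01% (w/v) poly-L-lysine on freshly cleaved mica, followed by 100–200 µL of 0.2% glutaraldehyde in water, and then about 15 µL of exosomes in amine-free buffer. Leave each for 30 minutes, rinsing thoroughly afterward with PBS at pH 7.2.
2. Keep the sample under PBS and scan within a day in tapping mode, with a cantilever of about 0.1 N/m.
3. Record height H and half-height width W for roughly 100 particles. For rounded ones much taller than the tip radius r, use D = W cos θ − 2r(1 − sin θ), where θ is the tip half-angle. Then calculate d = (D²H)^(1/3).
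4. Plot H/D against d. A falling trend means that larger exosomes flatten more. Ratios around 0.6–0.7 are ordinary for attached vesicles, but a good average proves little because debris can be round.
5. Size the same stock by electron microscopy or light scattering, allowing for scattering's bias toward large particles. Few particles and an absent upper size range point to rupture or selective capture. Overly wide particles of normal height point to aggregation. In either case, try another surface and favor the closer match.
6. Once the sizes agree, calculate πd² for each particle, average those areas, and divide copies per particle by that average.

Don't skip step 5. Evidence for the surface ranking is slim, and fully carboxylated or PEG-coated gold may behave differently.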